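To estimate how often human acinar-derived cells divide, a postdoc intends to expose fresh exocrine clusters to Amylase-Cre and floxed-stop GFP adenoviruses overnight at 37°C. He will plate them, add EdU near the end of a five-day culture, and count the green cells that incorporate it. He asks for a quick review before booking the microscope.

An estimate from this plan would rest on needlessly few green cells, making rare divisions easier to miss. For clusters that are then plated warm, overnight exposure at 4°C labels more cells than exposure at 37°C.

He should apply each virus at a multiplicity of infection of 100 and include a reporter-only well, resolving any leak before counting. After a night at 4°C, he should wash, plate directly, and culture at 37°C for five days, as GFP barely appears without rewarming. He should keep the EdU schedule and move the virus step to the refrigerator.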